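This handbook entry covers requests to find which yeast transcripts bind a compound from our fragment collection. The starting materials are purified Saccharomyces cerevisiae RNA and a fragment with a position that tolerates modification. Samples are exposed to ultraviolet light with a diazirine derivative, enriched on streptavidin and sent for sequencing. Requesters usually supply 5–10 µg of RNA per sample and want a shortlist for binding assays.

Add desthiobiotin only after irradiation.

1. Crosslink using an alkyne-bearing derivative. A built-in tag or its linker can capture unrelated RNA and mask targets, even if competition looks convincing.
2. Precipitate, click on desthiobiotin azide, and precipitate again before capture. Budget for losing about half, because selectivity matters more than yield.
3. Score enrichment against a matched fragment-free diazirine-alkyne, which reveals what the remaining chemistry captures.
4. Verify by RT-qPCR that this control recovers very little, because the supporting evidence comes from one bacterial system and may not transfer to yeast.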